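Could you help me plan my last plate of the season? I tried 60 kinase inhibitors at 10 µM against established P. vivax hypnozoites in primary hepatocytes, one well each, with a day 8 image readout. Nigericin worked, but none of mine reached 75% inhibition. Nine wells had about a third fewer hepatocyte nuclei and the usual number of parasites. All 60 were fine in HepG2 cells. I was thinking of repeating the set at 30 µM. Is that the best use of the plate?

The nine wells that lost hepatocytes yet kept their parasites stand out to me. You cannot call those compounds inactive yet. A damaged hypnozoite is counted until it is cleared, and injured hepatocytes often seem unable to clear it. Going up to 30 µM could deepen that problem. HepG2 results offer little reassurance, as they predict toxicity in these cultures poorly.

Give those nine priority, together with any others down about 20% in nuclei, and go lower. If space permits, run twelve threefold steps from 50 µM in duplicate, which takes 216 wells for nine compounds, plus controls. Otherwise, use 1 and 0.1 µM. Include vehicle and 200 nM nigericin, and record nuclei throughout.

Look for parasite numbers that dip while the monolayer is intact and recover as it deteriorates. Leave the toxic, recovering points out of any curve fit, but show them. Pursue a compound only if both replicates show inhibition with no host loss.

Nobody knows how often this rescues a compound, and all nine may be nonselective. The dilutions will tell you.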